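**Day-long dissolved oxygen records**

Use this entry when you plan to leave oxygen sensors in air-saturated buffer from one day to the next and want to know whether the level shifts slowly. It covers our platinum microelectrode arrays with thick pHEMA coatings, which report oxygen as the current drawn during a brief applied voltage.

1. Soak the sensors in phosphate-buffered saline for at least a day to hydrate the coating.
2. Use 20-second pulses at −0.5 V against Ag/AgCl, averaging the last 5 seconds to exclude the initial transient.
3. Reserve 2-minute readings for short-term, relative changes. Kept up for a day in this buffer, they swell the signal by about two thirds, which looks like extra oxygen.
4. Choose the longest interval your question allows, because this matters most. Hourly pulsing shrinks the drift about twentyfold, so set the timer to 60 minutes for this run.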